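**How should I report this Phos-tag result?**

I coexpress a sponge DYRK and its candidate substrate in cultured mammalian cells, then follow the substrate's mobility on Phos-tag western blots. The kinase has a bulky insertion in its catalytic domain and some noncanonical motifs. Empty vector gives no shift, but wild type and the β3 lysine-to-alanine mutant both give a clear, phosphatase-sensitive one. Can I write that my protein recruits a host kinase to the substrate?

That conclusion could credit a host enzyme with phosphorylation your own mutant performed. The lysine substitution usually cripples a kinase, but a divergent DYRK can tolerate it and keep something like half its activity. Over many hours of expression, that could produce a shift much like wild type's. The evidence is too sparse to say how common this is, so test your protein.

1. Make an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and substitutions at any atypical loop residues.
2. Purify these alongside wild type, your lysine mutant and an empty-vector mock.
3. Find a linear reaction time with wild type, then assay equal enzyme amounts on your substrate, using replicates and unsaturated blots.
4. Convert the shifted fractions to percentage activity with 100 × (mutant − mock) / (wild type − mock).
5. Repeat the coexpression with a stable mutant that measures near background, checking that protein levels match.

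If the shift persists, recruitment is worth pursuing. If it tracks measured activity, your kinase's own catalysis is the simpler explanation. Don't substitute a dominant-negative test, since partly active mutants can pass it and inactive ones can fail.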